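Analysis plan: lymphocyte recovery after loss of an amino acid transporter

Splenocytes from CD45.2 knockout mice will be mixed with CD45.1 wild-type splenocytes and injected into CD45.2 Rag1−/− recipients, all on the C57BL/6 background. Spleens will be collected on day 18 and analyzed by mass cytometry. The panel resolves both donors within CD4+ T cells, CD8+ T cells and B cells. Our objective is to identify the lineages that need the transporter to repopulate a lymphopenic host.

The primary comparison will be against a concurrent wild-type mixture. In these hosts, wild-type CD45.1 CD8+ cells can outnumber wild-type CD45.2 CD8+ cells two- to tenfold while CD4+ and B cells remain even. Comparison with the input or with other lineages could therefore falsely assign a CD8 defect to the transporter, whichever instrument counts the cells.

1. Every experiment will include recipients of CD45.2 wild-type littermate cells mixed with the same CD45.1 preparation. Hosts, sex, dose and harvest day will match the knockout arm.
2. We will measure R, the ratio of CD45.2 to CD45.1 cells, within each lineage in each inoculum and spleen. Each recipient's score will be L = log2(harvest R/input R).
3. The gene effect will be mean knockout L minus mean control L, reported with a 95% confidence interval from a model treating experiment as a block. This assumes that marker and gene effects multiply.
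4. Group sizes will follow from the variability of our own controls. Background alone can give CD8+ scores of roughly −1 to −3.3, too wide a range for a fixed correction.
5. We will confirm that any effect follows genotype by swapping markers. Failing that, we will transfer each genotype, bearing the same marker, into separate hosts, accepting that this can miss defects requiring competition.
6. Claims about expansion will require absolute counts and measurements of division and death, because ratios can move without net growth.

If the control arm is lost, a CD8 skew will be reported as confounded with congenic background, however consistent it is. Balanced lineages will be described as showing no detectable effect in this assay.

The bias is unexplained, and the evidence is limited to day 18 spleens from one laboratory. Any change of host, tissue or timing, or a move to marrow chimeras, will require its own baseline.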